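A pharmacologist would naturally assume that a tagged receptor which binds normally also signals normally. Yet a bulky tag on the inner tail of the A2A adenosine receptor preserves antagonist binding while greatly raising the agonist concentration needed for a response, probably by hindering G protein coupling.

Similarly, a histidine tag on ubiquitin, a small protein that enzymes attach to others, can suppress its attachment to one target while sparing the positive control. Charge repulsion is an untested explanation. In both cases, the reassuring check misses the particular interaction that suffers.

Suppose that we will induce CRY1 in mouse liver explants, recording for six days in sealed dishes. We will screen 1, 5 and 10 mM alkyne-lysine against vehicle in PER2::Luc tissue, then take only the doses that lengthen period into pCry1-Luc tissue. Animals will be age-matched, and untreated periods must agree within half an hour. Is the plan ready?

The screen depends on a tagged partner of the protein being manipulated. PER2 corresponds to the receptor, luciferase to its tag, and CRY1 to the G protein. Baseline agreement, like antagonist binding or the ubiquitin control, leaves the relevant response untested. A useful dose could therefore be screened out.

In suprachiasmatic slices, the lines do differ in sensitivity, although the fusion is not proven responsible. With pCry1-Luc and its native PER2, lengthening is up to twice as great at higher doses, and is clear at 1 mM, which seems inactive with PER2::Luc. Liver may behave likewise but needs its own calibration. Amend the plan to pilot every dose in both lines with one virus batch, and base the final doses and group sizes on the pCry1-Luc effects and scatter.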